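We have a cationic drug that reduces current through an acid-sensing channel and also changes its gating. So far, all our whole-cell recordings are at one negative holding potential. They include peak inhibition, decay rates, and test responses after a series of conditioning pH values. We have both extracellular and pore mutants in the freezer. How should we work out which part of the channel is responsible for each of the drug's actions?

Each test response reports the channels left available after conditioning. A blocker can change that number from within the outer pore, by obstructing desensitization, even when few channels open. Amiloride appears to do this on ASIC3. Its midpoint shift is almost lost at positive voltage, where block weakens, yet its other gating effects remain. Assigning all gating changes to an extracellular site would miss this, so examine voltage before thawing the mutants.

1. Record wild type at −70 and +50 mV with concurrent controls. Use the same pipette solution and external calcium, since calcium alone can change the shift severalfold.

2. Begin at pH 8, condition for 20 seconds with or without drug, and deliver a drug-free pH 6 test, adjusting these values if your channel requires it. Check longer conditioning in case the drug delays equilibrium.

3. Place points every 0.05–0.1 units around the control midpoint, because only about a tenth of a unit may remain at positive voltage. Include more acidic points in case your drug keeps its effect.

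4. Fit each normalized curve to 1/[1 + 10^(n(pH50 − pH))] with its own slope. Calculate control pH50 minus drug pH50 at each voltage.

5. At both voltages, separately measure fractional block, the desensitization time constant, and the pH 7 to pH 6 current ratio, which roughly cancels block. An effect that fades with depolarization suggests a site within the membrane field, whereas one that holds steady suggests a site outside it. None can stand in for another.

6. Characterize the mutants without drug, then with it. An extracellular mutation that removes the shift but also displaces the baseline may have disrupted gating. A pore mutation that removes it with the baseline intact is more persuasive.

Agreement between voltage and mutation supports a pore contribution, but does not prove a site or rule out others. The amiloride pattern rests on limited voltage evidence, so let these recordings decide for your drug.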